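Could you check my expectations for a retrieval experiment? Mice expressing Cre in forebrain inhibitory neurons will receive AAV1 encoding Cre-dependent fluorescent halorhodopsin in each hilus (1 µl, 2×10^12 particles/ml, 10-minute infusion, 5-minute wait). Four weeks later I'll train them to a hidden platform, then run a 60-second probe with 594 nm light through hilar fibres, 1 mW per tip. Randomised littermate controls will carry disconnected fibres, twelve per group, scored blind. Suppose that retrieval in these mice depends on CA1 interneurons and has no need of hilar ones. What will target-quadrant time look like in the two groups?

My first thought is whether this manipulation could reach CA1, since its interneurons also carry Cre. That would require both enough opsin and enough light there.

A microlitre is a cubic millimetre, equivalent to a sphere of about 0.6 mm radius even before allowing for the limited extracellular space. CA1 lies roughly 0.3 to 0.8 mm above the dorsal hilus, along the needle track. Despite the slow infusion and wait, I would expect some CA1 interneurons to express halorhodopsin.

The light is more confined. Assuming a 200 µm core, 1 mW gives about 30 mW/mm² at the tip, while substantial halorhodopsin inhibition needs roughly several mW/mm². Spreading and scattering bring the forward beam down to that level within a few tenths of a millimetre. With the usual approach from above, CA1 sits behind the tip and receives mainly backscatter. Spreading the entire milliwatt over a sphere of 0.5 mm radius gives about 0.3 mW/mm², or about 0.9 at 0.3 mm. These are rough estimates, but they put most of CA1 around tenfold below effective silencing. The nearest interneurons might be slightly hyperpolarised, which is unlikely to disrupt retrieval. Tips ending too high would change that, so their positions are worth confirming in sections.

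I also notice that disconnected controls do not match any heating. At 1 mW for a minute, though, I estimate a few tenths of a degree at most near the tip, and less in CA1, which is too little to matter.

I therefore expect both groups to favour the target quadrant to a similar degree, clearly above the chance value of 15 seconds out of 60. The light should inhibit the dispensable hilar interneurons while leaving the necessary CA1 interneurons largely functional.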